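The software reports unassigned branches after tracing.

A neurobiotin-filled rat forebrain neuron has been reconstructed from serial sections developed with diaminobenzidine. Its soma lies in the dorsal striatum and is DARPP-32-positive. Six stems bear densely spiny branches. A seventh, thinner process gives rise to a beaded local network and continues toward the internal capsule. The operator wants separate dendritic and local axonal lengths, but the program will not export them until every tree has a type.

The trees only need their standard labels. Assign the thin process as the axon and the six spiny trees as dendrites.

This shortcut can mislead in hypothalamic vasopressin magnocellular neurons, which may have several independent axon-like processes and need each one classified by its full course. A spiny, DARPP-32-positive striatal cell is a medium spiny neuron. One axon with an extensive local collateral network is its normal anatomy, so there is no reason to search for more origins.

Select the root of the thin process and apply the axon type to all its daughter branches, including the beaded network. Apply the dendrite type to each of the other roots. If the warning persists, look for fragments left unjoined at section surfaces, and connect them only where their ends and nearby landmarks match. Leave out any fragment that cannot be connected to the cell.

Define the boundary for local axon, apply your usual shrinkage correction, and export the two lengths. Report axonal length as a lower bound if fine branches fade.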